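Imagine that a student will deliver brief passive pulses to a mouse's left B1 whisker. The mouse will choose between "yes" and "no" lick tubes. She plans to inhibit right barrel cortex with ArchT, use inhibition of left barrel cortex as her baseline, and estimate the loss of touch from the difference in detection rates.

Why could her estimate be too large?

Contralateral silencing biases answers toward "no", while ipsilateral silencing, her baseline, biases them toward "yes". The difference contains both effects.

How should she test that baseline?

Because laboratories obtain different results, she should compare verified left-side suppression with interleaved laser-off trials in her own mice, including trials without pulses. She needs unchanged "yes" rates and false alarms, with narrow intervals.

What if those rates change?

Bilateral silencing largely cancels the bias, so she should add it and check for cancellation before inferring lost touch.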